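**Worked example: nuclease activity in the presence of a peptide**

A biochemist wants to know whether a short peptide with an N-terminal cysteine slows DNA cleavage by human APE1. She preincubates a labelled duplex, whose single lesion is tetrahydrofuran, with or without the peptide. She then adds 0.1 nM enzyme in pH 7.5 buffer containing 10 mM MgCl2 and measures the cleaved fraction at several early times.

Such peptides can react with the aldehyde of a natural abasic site to form a thiazolidine. APE1 then needs low magnesium, preferably at pH 6.8, and standard buffer makes the lesion appear resistant. Tetrahydrofuran, however, cannot open to an aldehyde, so no such adduct forms here. The standard assay is appropriate, with no need for a second buffer or label. Plot the cleaved fraction against time, fit the initial linear portions, and divide the slope with peptide by the slope without it. A ratio reproducibly below one indicates inhibition under these conditions.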